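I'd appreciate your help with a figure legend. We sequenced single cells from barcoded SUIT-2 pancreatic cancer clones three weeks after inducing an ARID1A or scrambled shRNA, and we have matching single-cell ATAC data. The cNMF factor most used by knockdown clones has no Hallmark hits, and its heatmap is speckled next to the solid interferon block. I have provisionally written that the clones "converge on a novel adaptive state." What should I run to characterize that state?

Test whether those cells resemble each other, because a speckled heatmap can mean that each expresses different genes. NMF may have given diverging cells a single label.

Take the factor's 20 leading genes and the highest 5% of its nonzero-usage cells. Compute median cell-cell Pearson correlation in 200 draws of up to 100 cells, with interferon as a benchmark. Then rank-correlate median clone usage with dispersion, defined as median distance to the clone centroid in 30 principal components, requiring 20 cells per clone.

Most importantly, repeat both measurements on factors from 30 same-rank fits to data with each gene shuffled independently, retaining the real dispersions. Variability predicts similarity below that null and a dispersion correlation above it. Check the associations after depth matching and within the ARID1A arm, then see whether clone usage rises with ATAC peak entropy.

If these agree, write "signature-poor axis of transcriptional variability" and describe the cells as heterogeneous. A factor that tracks quality is technical, and anything else remains unresolved. Remove "adaptive" either way, since none of this shows adaptation.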